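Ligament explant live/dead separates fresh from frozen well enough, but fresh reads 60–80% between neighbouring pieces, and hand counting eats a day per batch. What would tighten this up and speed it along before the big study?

I'd standardise where you image and automate the counting. The likeliest source of spread is how much cut damage each field includes, followed by uneven staining and too few cells counted.

- Cut pieces to the same thickness with fresh blades. Image at least 1 mm from the cut ends, at a fixed depth such as 30 to 100 µm.
- Stain with rocking for a fixed time, adding Hoechst at 10 µg/mL to reveal cells that both dyes missed.
- Take five stacks at preset positions, aiming for 500 cells per piece.
- Count nuclei, since long green cells segment badly. Use StarDist in Fiji or CellProfiler on the combined Hoechst and red channels, then classify each nucleus as dead, live or unstained. Check against about 20 hand-counted images, including frozen controls, then lock the settings.

First, plot viability in your existing stacks against depth and distance from the edge. Red near the cuts means damage, while green fading with depth means staining or optics. If neither appears and fields within each piece agree, the variation is probably real, so randomise three or four pieces per condition within each donor and average them.

If fresh pieces show many Hoechst-only nuclei, dense collagen may be excluding calcein, so try pretreating with 1 mg/mL Collagenase P for an hour at 37°C. That's an intervertebral disc recipe, so check it restores green in ligament without lowering red counts in frozen controls.

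If you only need overall treatment effects, resazurin before and after is quicker and makes each explant its own baseline, with imaging kept for a subset.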